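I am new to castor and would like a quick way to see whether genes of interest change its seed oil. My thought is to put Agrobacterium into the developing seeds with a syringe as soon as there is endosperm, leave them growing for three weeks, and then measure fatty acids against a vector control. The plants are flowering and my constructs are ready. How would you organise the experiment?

Tag the flowers and hold off until roughly 40 days after pollination, when the endosperm makes oil most rapidly. Injection at 20–30 days kills practically every seed before your harvest, while much older seeds have little synthesis left to alter. Use a suspension at optical density 0.2 and pierce a second hole to ease pressure. You will still lose 50–60%, so inject your required number divided by 0.4, divided again by the fraction expressing. Support for this timing is narrow. To check it, follow fruits injected at 35, 40 and 45 days through to harvest.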